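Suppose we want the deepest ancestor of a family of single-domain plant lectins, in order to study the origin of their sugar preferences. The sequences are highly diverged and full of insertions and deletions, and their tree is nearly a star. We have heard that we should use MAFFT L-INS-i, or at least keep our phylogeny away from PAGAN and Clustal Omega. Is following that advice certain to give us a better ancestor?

No. The advantage holds in simulated families of this shape, and for real lectins it is a starting assumption.

Consider how the data arise. Substitutions erase resemblance along each long branch, while indels shift positions. An aligner must infer which residues correspond, merging sequences in the order set by a guide tree. Reconstruction then treats every column as homologous, so alignment mistakes pass into the ancestor.

It seems to follow that the true merging order must help, and with PRANK it does at every depth. With PAGAN and Clustal Omega, however, it worsens near-root ancestors while improving almost all others. The choice must therefore rest on accuracy at the target depth. Near the root, that means supplying the tree to PRANK, withholding it from the other two, and preferring MAFFT L-INS-i or E-INS-i to all three. Even these modes get roughly a fifth of near-root positions wrong, and they do not rescue the hardest families.

Align the lectins with L-INS-i, leave the columns unedited, and reconstruct the ancestor on your phylogeny.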